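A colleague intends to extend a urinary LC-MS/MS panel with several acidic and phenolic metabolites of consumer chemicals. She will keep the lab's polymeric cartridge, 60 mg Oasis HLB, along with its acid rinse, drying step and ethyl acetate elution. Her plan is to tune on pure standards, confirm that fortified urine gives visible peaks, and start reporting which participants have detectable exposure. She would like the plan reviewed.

Each peak in such a run reflects what survived the cartridge and how well it then ionized. A generous spike can remain visible after a tenfold loss, while lightly exposed participants become nondetects.

That much loss does occur with her protocol. Most compounds come through well, but only about a tenth of 4′-hydroxy-3-phenoxybenzoic acid does, whereas 30 mg Bond Elut Plexa recovers all of it. For 5-hydroxy-imidacloprid, HLB is much the better choice. Neither the old panel nor chemical class tells her how the additions will fare.

She should take pooled urine through both sorbents, with twice the wash and eluent on the larger HLB bed. Each needs a reagent blank, a urine blank, three aliquots fortified with the full panel before loading, and three fortified between elution and evaporation. Labeled analogs should replace any compounds already in the pool. Dividing the first set's mean area by the second's and multiplying by 100 gives percent recovery.

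She should keep HLB if recoveries approach 100%. If losses are large, she should adopt whichever sorbent best recovers the metabolites needing the lowest detection limits.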